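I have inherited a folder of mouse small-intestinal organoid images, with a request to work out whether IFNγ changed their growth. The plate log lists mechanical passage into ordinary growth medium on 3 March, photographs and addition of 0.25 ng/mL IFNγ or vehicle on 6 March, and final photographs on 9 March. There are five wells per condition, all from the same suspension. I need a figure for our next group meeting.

Fragments that have just been broken apart are sensitive to IFNγ doses that recovered tissue tolerates. Had treatment begun within minutes of passage, I would have to worry that failed establishment was posing as poor growth. About 90 minutes without cytokine removes that problem at this concentration. The log shows three days, so I can analyze these as ordinary treated and control cultures.

Exposure ran from 6 to 9 March, which also keeps it below the five days at which stem cells can become depleted.

I will hide the group labels and count viable organoids in each well on both dates. Final count divided by starting count will describe survival. Next I will measure organoid areas with the same settings throughout, and divide each well's final mean by its starting mean to describe growth. The figure will compare IFNγ with vehicle in two panels, with one point per well and a note that all wells share one preparation. No adjustment for passaging injury is needed.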